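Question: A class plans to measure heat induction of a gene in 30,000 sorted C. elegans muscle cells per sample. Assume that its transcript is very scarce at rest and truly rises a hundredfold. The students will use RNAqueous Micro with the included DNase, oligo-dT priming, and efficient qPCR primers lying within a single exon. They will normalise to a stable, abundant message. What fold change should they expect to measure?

Model answer: The denominator of this ratio is tiny, and its accuracy depends on an unverified removal step. When leftover material mimics an analyte, it distorts the smallest reading most. Here the mimic is genomic DNA, which enters the PCR regardless of how the cDNA was primed. If it contributed as much as the resting transcript, a rise from 1 to 100 would read as 2 to 101. The students should therefore expect a hundredfold at best, and possibly far less.

The shortfall cannot be calculated in advance. For unknown reasons, RNAqueous Micro's DNase leaves DNA in small zebrafish embryo preparations, some of which outlasts a further digest. RNeasy Plus Micro leaves mere traces using only its gDNA Eliminator column. That comes from a single laboratory, and worms may differ.

The class should start with the column kit and check it at 30,000 cells. They should amplify 2 ng of RNA that has not been reverse transcribed, targeting their gene and a multicopy worm repeat beside no-template wells. The repeat detects residue below the gene assay's reach. A faint repeat signal alone is acceptable, but amplification of the gene calls for a heat-labile double-strand-specific DNase and another test.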